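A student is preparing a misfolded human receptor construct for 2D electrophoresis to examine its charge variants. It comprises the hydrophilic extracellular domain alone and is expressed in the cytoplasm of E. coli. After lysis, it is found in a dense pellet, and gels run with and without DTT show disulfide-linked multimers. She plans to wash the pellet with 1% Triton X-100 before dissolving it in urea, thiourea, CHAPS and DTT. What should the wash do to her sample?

The pellet consists of inclusion bodies plus membrane fragments. Triton removes much of the membrane material, so purity, which is target divided by total protein, rises as long as the target remains recoverable. That condition can fail for membrane-embedded aggregates, which Triton can enlarge until they resist focusing buffer, probably by exposing transmembrane segments. This construct has no such segment and is not embedded in a membrane, so that concern does not arise. She should wash with Triton as planned, rinse, dissolve the pellet in her reducing buffer, clarify and focus.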